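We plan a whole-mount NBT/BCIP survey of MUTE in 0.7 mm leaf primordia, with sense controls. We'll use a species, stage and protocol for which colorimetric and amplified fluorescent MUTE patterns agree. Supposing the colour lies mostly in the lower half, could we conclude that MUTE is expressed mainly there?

You'd be judging a distribution partly from where stain is lacking, which misleads when a method overlooks outlying cells. That can happen with SPCH. Probably because NBT/BCIP is less sensitive, scattered apical cells can go unseen, shrinking both the domain and its overlap with MUTE. That boundary calls for tyramide amplification and confocal imaging of cleared, wall-stained tissue.

But the problem requires expression that fluorescence finds and the colour reaction loses, and for your gene and material the two agree. A broad pattern like yours is also just what colorimetric surveys are good for.

So yes. Run the staining as planned and, provided the sense controls are blank, report that MUTE is expressed mainly in the lower half.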